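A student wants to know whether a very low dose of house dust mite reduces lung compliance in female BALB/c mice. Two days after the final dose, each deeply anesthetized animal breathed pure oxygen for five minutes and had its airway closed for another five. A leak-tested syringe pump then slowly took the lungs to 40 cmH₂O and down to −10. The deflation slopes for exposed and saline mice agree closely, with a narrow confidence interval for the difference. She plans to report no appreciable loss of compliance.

A pump records only added gas, so lung volume is V = V₀ + delivered volume. Starting at a fixed pressure leaves V₀ unknown and free to differ between animals. This probably helps explain why partial loops and oscillometry can nearly miss a full-range compliance loss of about 35%.

Here, oxygen was absorbed behind a closed airway, so V₀ ≈ 0 and her curves already cover the whole range. She can take C = ΔV/ΔP at 3–7 cmH₂O on deflation, compare groups as usual, and report her conclusion with the maneuver and confidence interval.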